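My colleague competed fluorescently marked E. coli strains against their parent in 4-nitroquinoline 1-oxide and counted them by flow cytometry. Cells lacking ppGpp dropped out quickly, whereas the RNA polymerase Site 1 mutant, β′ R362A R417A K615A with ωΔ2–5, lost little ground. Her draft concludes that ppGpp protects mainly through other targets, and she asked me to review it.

The genotype leaves I619, D622 and Q623 in place, and those residues hold guanine. This allele mainly loses phosphate contacts and may still bind ppGpp, making a dominant route look minor. Repeat the competition with β′ K615A I619A D622A Q623A, keeping ω intact. Expect sensitivity approaching that of cells without ppGpp, though this needs confirming in mixed culture. Before invoking other targets, titrate purified elongation complexes from the parent and both mutants against radiolabeled ppGpp on nitrocellulose. A small fitness cost argues for a small role only once binding is gone.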